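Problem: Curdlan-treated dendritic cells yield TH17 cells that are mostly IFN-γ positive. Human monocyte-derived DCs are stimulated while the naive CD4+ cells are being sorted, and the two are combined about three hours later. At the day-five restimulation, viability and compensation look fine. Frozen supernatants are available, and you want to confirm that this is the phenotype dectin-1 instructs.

The usual check is a TGF-β ELISA on acid-treated supernatant, but this measures total cytokine, which stays flat while the active form changes. Activation depends on MMP14 and integrin αvβ8, whose β8 subunit peaks around 16 h. T cells added at three hours probably start differentiating before TGF-β can curb IFN-γ.

1. Most importantly, repeat with 3 h priming, 48 h priming and no stimulus, using matched donors and five-day 1:1 co-cultures.
2. Supplement some 3 h wells with active TGF-β1 (20 ng/ml). Give some 48 h wells TGF-β receptor II blocking antibody (5 µg/ml).
3. Assay active TGF-β on reporter cells at several times, including T cell addition, since 48 h is not a proven optimum.
4. Record total IL-17+ frequency, and divide double positives by all IL-17+ cells.

If timing is responsible, expect that fraction to drop to around a fifth with long priming or added cytokine, and to rebound under blockade. If it stays high at 48 h, look for blocked type I interferon signaling or excess IFN-β. Quote the priming time with any conclusion.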